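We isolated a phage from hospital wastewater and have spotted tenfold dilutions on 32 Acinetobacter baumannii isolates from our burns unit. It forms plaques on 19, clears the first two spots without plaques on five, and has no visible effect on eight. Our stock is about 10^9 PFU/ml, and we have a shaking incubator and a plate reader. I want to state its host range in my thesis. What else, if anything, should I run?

Most people would spot the thirteen doubtful isolates again and call the repeat failures resistant. That reproduces any bias of the agar. An A. baumannii isolate can support a phage in broth while showing no plaques on a lawn, and clearing alone can occur with or without replication. Your 19 plaquing isolates are settled. For the rest, test whether a small dose multiplies in liquid.

1. Choose the isolate with the most easily counted plaques as your indicator. It need not be your propagation host. This choice matters most, since you can only detect progeny on a lawn where they plaque.
2. Dilute an overnight culture of each doubtful isolate 1:100 into 6 ml LB, in triplicate. Add phage to about 10^4 PFU/ml, which is 60 µl of a thousandfold dilution of your stock.
3. Set up a known host with phage, phage in sterile LB to measure carryover, and each isolate without phage to expose prophages or inhibitors that affect the indicator.
4. Shake at 37°C for three days, transferring 1:100 into fresh LB at 24 and 48 hours.
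5. Sample before both transfers and at 72 hours. Filter out the cells, or use chloroform if your phage tolerates it, and titre on the indicator.

Dilution alone leaves about 1 PFU/ml, below the 200 PFU/ml that a 5 µl spot can detect. Write "replicates in liquid" where titres stay detectable and well above carryover with clean controls. Write "no infection detected" where the phage disappears despite thriving on the known host. A rise that comes late or in just one tube could be a mutant, so repeat it from the original stock.

Report lawn and broth host ranges separately. There is too little evidence to predict how many of your thirteen will change.

Your plate reader answers the separate question of suppression. Compare OD600 with and without phage at a multiplicity of infection of 1, using only readings before clumping, roughly the first ten hours. An unchanged curve cannot exclude infection.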